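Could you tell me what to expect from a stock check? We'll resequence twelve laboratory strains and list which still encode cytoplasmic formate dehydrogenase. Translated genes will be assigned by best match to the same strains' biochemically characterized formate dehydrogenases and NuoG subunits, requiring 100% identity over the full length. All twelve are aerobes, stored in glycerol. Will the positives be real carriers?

Naming proteins by their closest match can mislead when an enzyme has a relative with the same fold and no cofactor. In broad surveys at 30% identity, NuoG slips into the formate dehydrogenase count because the absence of the metal-binding cysteine or selenocysteine barely dents its score.

For that to happen, a hit must be allowed to differ from its reference at the ligand. Yours have to match a characterized enzyme at every residue, that one included, and no NuoG can do so. Expect your positives to carry the enzyme's gene. Run the comparison as planned and enter them in your stock list.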